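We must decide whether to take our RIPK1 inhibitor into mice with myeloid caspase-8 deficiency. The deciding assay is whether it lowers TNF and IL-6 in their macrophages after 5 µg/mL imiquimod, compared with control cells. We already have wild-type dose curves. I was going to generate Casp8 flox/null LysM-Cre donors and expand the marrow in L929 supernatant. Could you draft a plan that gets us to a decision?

A quick run could make you discard a useful compound, because the supposed knockouts may still contain caspase-8. With only one allele to excise, progenitors may lose the protein while it is still essential, so undeleted cells take over.

1. Leave out the null allele. Produce flox/flox LysM-Cre animals and Cre-negative siblings, in the expectation that two excisions delay complete loss.
2. Replace L929 supernatant with 100 ng/mL recombinant M-CSF, roughly five times a routine dose.
3. Keep Ripk3 intact and omit necrostatin-1 during growth. Either rescue would mask much of the response your compound should reduce.
4. Require acceptable yield, plus deletion by PCR and immunoblot, in a pilot batch. This recipe has not worked uniformly across labs, and its rationale and dose lack direct testing.
5. Replate on day 6. On day 7, give imiquimod with vehicle, your compound or 30 µM necrostatin-1 as a reference.
6. Read cytokines and LDH after 3, 6 and 12 hours.

Advancing is reasonable if the compound reduces the knockout's excess cytokines without increasing death.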